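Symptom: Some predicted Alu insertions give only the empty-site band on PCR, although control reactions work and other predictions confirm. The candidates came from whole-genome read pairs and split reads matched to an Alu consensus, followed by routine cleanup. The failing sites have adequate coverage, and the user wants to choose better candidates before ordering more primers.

Likely causes: Loci for 7SL RNA resemble Alu but escape Alu-only masks. Also, unusually sized fragments touching reference Alus create calls well outside narrow margins.

Remedy: Reject any candidate lying 200 bp or less from a 7SLRNA annotation. Where pairs are the sole evidence, also reject candidates within one measured fragment length of a reference Alu. Spare long, uniquely anchored split reads from that rule, or genuine insertions will disappear.

Check: The margins are rules of thumb, so plot call density by distance to confirm them. Short split reads need validation before receiving the exemption.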